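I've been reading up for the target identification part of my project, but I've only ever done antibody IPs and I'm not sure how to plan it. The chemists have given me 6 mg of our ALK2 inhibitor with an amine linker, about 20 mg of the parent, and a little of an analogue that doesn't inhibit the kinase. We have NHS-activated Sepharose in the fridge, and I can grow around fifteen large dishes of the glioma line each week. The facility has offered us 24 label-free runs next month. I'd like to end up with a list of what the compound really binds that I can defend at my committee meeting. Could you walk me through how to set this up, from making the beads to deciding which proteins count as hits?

Treat it as an IP, defining hits by whether free parent competes them off.

1. Confirm the linker compound still inhibits ALK2.
2. Wash 1 mL resin into anhydrous DMSO. Add 1 µmol compound (roughly 0.5 mg) and 15 µL triethylamine, and rotate overnight at room temperature. Check supernatant depletion by LC-MS, block with ethanolamine, wash and refrigerate in ethanol. Make ethanolamine-only blanks too.
3. Lyse in Tris, 150 mM NaCl and 0.8% NP-40 with protease and phosphatase inhibitors. Start harvesting now, as you need about 50 mg across four independent batches.
4. Preincubate 2 mg lysate with competitor for 45 minutes, then add 20 µL beads for an hour, all at 4 °C. Wash, finishing without detergent, and digest on-bead.
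5. Pilot ALK2 capture and competition by blot, eluting with SDS. Increase input if capture is weak, or lower coupling density if competition is poor.
6. Run six conditions in quadruplicate: DMSO, parent at 0.1, 1 and 10 µM, analogue at 10 µM, and blank beads. Match DMSO and randomize run order.
7. Require two peptides, enrichment over blank, and dose-dependent competition of at least twofold at 5% FDR.

Hits also competed by the analogue still count, but are less likely to explain parent-specific effects. Some hits will be binding partners, so confirm key ones with purified protein or NanoBRET. Non-kinases can bind directly too. If BRD2, BRD3 and BRD4 appear together, suspect binding to their bromodomains and check by competing with the BET inhibitor JQ1.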